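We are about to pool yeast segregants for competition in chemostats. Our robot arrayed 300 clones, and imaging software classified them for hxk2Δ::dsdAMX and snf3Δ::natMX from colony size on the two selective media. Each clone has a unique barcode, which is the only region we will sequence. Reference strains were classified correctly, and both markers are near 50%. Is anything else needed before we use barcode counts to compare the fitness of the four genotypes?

Yes, confirm HXK2 in all 300 clones before pooling, using PCR that yields different bands for the deleted and intact alleles. Link barcodes to those results and omit unresolved clones.

Even with automated imaging, D-serine growth can misreport genotype much more often than nourseothricin growth, crediting fitness to the wrong class. Your references sample few backgrounds, and offsetting mistakes preserve 50%, so test growers and nongrowers alike.

Support for this concern is limited, so compare the bands with the software's calls to see whether future arrays need the same treatment.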